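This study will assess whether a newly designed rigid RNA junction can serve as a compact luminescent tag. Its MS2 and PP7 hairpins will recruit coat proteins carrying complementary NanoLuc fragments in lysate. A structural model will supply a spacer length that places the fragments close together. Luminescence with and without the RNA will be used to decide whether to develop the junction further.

A quick verdict from one dark construct could discard a good junction with a bad spacer. In one rigid MS2/PP7 scaffold in lysate, output is high at 3 nucleotides, vanishes at 11 and partially returns at 21. Whether our junction behaves similarly is unsettled, so we will measure several lengths before trusting modeled distance.

We will first titrate RNA and select an input below the excess that reduces light. At matched inputs, we will compare the modeled spacer with 3, 5, 7, 11 and 21 nucleotides, in both hairpin orders. Controls will comprise no RNA, a binding-defective tag and a flexible tag. M-3-P, the established MS2-first tag with a 3-nucleotide spacer, will be our benchmark and default.

Any dip will be reported without a proven mechanism. Helical orientation would be the likely cause, but these readings cannot exclude misfolding.

Universal failure will prompt checks of reporter and RNA amounts. If only control tags work, we will use one or redesign. Otherwise, we will keep the modeled spacer if it is near the brightest and well above the negatives, and advance the brightest if it is not.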